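Macrophage staining panels are meant to tell us which cells have entered inflamed tissue. In infected mouse skin, however, cells bearing the neutrophil marker Ly6G can display several macrophage markers while probably having a different origin. Unless Ly6G is included, macrophages receive credit for their numbers and their work.

In the resting abdominal cavity, CD115 causes similar trouble. It is used to count macrophages but also occurs on apparent dendritic cells, and another stain, RELMα, is needed to divide the mixed subset. In each tissue, an accepted identifier covers two populations.

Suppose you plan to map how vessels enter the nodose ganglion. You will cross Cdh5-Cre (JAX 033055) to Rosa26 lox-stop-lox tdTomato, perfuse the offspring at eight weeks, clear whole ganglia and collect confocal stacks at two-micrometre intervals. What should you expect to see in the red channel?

Reading red as vessel is equivalent to reading CD115 as macrophage: anything else carrying the label joins the total. The immune examples cannot tell you what else to expect, but for this strain it is known. Nearly all nodose and dorsal root sensory neurons recombine, probably because the promoter is briefly active in their embryonic precursors.

Expect large, round, red cell bodies among the vessels, plus some blood-derived cells. Axons will probably glow too and resemble fine branches, so an automatic reconstruction will exaggerate the network. The evidence comes from few mice and one Rosa26 allele, so confirm the pattern in your cross.

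1. Section nodose and dorsal root ganglia from several untreated adults, including reporter-negative littermates for background.
2. Stain for NeuN and CD31, and count the fraction of neurons that are red. Score any stellate ganglia separately, as their sympathetic neurons should be negative.
3. Map only CD31-positive tubes as vessels.
4. If you need unlabelled neurons, try Tie2-Cre (JAX 008863). It spares dorsal root neurons, though not blood lineages; verify the nodose before imaging.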